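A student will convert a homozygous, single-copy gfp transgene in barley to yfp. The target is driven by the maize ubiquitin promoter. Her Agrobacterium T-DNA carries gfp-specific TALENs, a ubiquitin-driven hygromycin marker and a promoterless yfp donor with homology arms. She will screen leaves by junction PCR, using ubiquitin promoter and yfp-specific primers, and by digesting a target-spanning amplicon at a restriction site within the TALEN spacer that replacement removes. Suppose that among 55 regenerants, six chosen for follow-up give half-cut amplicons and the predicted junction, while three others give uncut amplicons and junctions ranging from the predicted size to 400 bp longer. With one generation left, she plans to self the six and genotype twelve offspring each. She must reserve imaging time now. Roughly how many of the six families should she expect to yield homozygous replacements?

If all six plants were true, nonchimeric heterozygotes, twelve offspring would include a homozygote about 97% of the time, and nearly every family would deliver. That depends on the screen actually identifying heritable replacements.

The digest was designed to detect loss of a site, and here the site lies exactly where the TALENs cut. Small indels from end joining, the dominant repair route in barley, can remove it too. A half-cut amplicon therefore fits one mutated allele, or mosaic leaf tissue, without any replacement.

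Junction PCR is normally decisive because its two primer sites become linked only through targeting. Here the T-DNA carries both a ubiquitin promoter and yfp, so rearranged or tandem insertions could link them. More seriously, gfp and yfp are nearly identical, so incomplete strands copied from the target can prime on the donor and create the predicted product during PCR. Even a real junction could come from a few leaf cells or from recombination on only one side.

The other three plants offer no reassurance. Faithful replacement gives one junction size, so products up to 400 bp longer suggest end-joined insertions or rearrangements, which could also yield products near the expected size. Moreover, six clean replacements among 55 regenerants would be 11%, whereas unselected gene targeting in cereals is typically around a percent or less. Hygromycin selects only for the T-DNA. Indels combined with misleading or somatic junctions are thus the likelier explanation, although this remains an inference.

The best forecast is zero of the six families, with one possible and five or six very unlikely. Confidence in that low yield is fairly high. She should reserve only cancellable imaging time, and sequence the whole target locus in the six parents, using primers anchored outside all T-DNA sequence, before spending the last generation.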